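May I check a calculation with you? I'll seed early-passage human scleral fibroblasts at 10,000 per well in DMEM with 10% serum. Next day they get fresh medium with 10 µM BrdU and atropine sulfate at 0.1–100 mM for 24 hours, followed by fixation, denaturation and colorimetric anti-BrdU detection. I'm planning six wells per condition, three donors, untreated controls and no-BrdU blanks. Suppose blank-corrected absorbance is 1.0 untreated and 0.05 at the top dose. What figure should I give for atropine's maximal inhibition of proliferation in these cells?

The arithmetic is (1.0 − 0.05)/1.0, which gives a 95% fall in BrdU signal. That signal depends on both how many cells remain attached and how much DNA they make, though, so I need to think about whether the cells would survive the top dose.

You wrote 0.1–100 mM. If the top dose were 100 µM, I would be much less concerned about a 24-hour exposure, but 100 mM is a thousand times higher. That is roughly 70 g/L of atropine sulfate, and with two atropine molecules per formula unit, it gives 200 mM atropine. The salt would add roughly 200–300 mOsm/kg to a medium that starts a little above 300. Atropine is also a membrane-permeant weak base, so at millimolar levels it accumulates in acidic compartments and disturbs cell function quite apart from its receptors. Muscarinic receptors bind it with roughly nanomolar affinity, so even your lowest dose should saturate them.

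After a day at 100 mM, I would expect most of the fibroblasts to be dead or detached. They would give almost no BrdU signal, which fits your 0.05. The no-BrdU blanks only correct for background, and six wells from each of three donors would just reproduce the same toxicity.

First check whether mM was a slip for µM in the protocol or stock calculation. If it really is mM, repeat with a range of roughly 1 nM to 100 µM, with parallel cell counts and a live/dead stain. Calculate inhibition only at doses where viability is preserved, ideally confirming it as the fraction of BrdU-positive nuclei.

I would not give any figure for maximal inhibition of proliferation from this result. You can report a 95% reduction in BrdU signal at 100 mM, most likely caused by cytotoxicity.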